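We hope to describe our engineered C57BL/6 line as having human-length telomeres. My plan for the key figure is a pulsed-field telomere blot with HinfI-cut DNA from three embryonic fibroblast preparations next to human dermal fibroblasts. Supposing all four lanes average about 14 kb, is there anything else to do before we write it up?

Yes, measure the repeats themselves. HinfI means in C57BL/6-derived fibroblasts sit some 10 kb above sequenced repeat medians, so your 14 kb could represent only a few kilobases of repeat. Mouse cells can line up with human cells yet carry far shorter tracts, though how widely this extends beyond one pair of lines is unknown. Submit 10–20 µg of high-molecular-weight DNA from each culture, including the human one, for NanoTelSeq long-read sequencing. Keep blots for showing major shortening within your line, and write "human-length" only if the sequenced medians agree.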